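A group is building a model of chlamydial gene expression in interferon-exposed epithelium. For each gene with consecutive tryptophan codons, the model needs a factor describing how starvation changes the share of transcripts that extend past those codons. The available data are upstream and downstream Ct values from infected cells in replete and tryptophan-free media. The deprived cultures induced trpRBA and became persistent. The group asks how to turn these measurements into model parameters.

A quick calculation could assign a factor of one to genes that actually lose downstream RNA under interferon-gamma. To see why, follow the signal.

Let N transcripts contain the upstream site, and let a fraction f also contain the downstream site. At 95–105% primer efficiency, template abundance is approximately proportional to 2^(−Ct). Hence R = 2^(Ct5′ − Ct3′) = kf, where k reflects assay differences. The required factor is R(treated)/R(replete), which cancels k.

Now, f probably falls only when charged tryptophanyl-tRNA becomes very scarce, whereas repression lifts with a modest shortage. Withdrawal can thus yield persistence and about 100-fold trpRBA induction while f stays unchanged, even for ytgCR. Neither marker validates a factor of one.

Estimate the parameters from cultures given titrated interferon-gamma. Run 120 µM indolmycin in tryptophan-free medium alongside, with vehicle and replete controls. Accept unchanged factors only where ytgD:ytgA falls against controls.

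Check ytgCR too, since the treatment difference rests on that single serovar L2 gene. The resulting factors combine termination and RNA decay.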